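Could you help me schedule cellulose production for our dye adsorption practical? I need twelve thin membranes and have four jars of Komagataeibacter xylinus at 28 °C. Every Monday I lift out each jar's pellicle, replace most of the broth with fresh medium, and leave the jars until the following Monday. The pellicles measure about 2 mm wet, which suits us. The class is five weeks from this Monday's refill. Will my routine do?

Yes, keep your routine. Refilling causes trouble when medium goes over a floating pellicle that you want to keep thickening. It can sink and be covered by separate sheets, which is when anchoring in 1 mm mesh helps. You remove each pellicle before refilling, so there is nothing to submerge.

Four jars harvested on three Mondays will supply your twelve membranes. Collect a fourth round as spares, and use the last week to finish washing and drying them all the same way. Weigh each one so students can express dye uptake per gram.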